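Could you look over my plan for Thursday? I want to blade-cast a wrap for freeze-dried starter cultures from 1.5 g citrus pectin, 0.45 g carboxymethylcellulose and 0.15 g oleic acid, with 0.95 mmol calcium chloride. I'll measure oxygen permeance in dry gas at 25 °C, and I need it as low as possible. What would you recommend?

Use 177 mg anhydrous calcium propionate in place of the chloride. It supplies the same 0.95 mmol of calcium and yields a film that admits less oxygen when dry, perhaps because the higher casting pH allows more crosslinks.

Experience with this varies between labs, so make four or more separate films with each salt and compare permeance times thickness in your dry test. If they tie, look for flaws, leaks or readings at the instrument's floor before reverting. If propionate is lower beyond the replicate spread, wrap your cultures in that.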